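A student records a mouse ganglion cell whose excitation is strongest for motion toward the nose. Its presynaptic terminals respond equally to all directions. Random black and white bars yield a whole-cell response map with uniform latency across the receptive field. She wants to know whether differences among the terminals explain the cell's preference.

Every bar stimulates many overlapping inputs, so whole-cell maps obscure their individual shapes.

1. Does uniform latency exclude input differences? It does not. Size, orientation or surround differences could supply almost as much selectivity as kinetics.

2. What should her main experiment be? She should image individual terminals during variously oriented bar noise, then relate each one's timing, width, elongation and surround to its position.

3. How can she confirm a spatial mechanism, given that support is theoretical? Summed input fits should predict withheld motion responses and lose tuning when that property is equalized.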